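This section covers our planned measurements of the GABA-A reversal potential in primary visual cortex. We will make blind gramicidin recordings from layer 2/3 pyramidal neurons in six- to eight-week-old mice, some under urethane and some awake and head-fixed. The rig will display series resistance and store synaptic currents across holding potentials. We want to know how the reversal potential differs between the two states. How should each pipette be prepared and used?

The usual approach is to give each seal 30–60 minutes, as in slices. Here that probably wastes 20–50 minutes per failure. With our recipe, successful patches reach roughly 50 MΩ within 10 minutes, and experience suggests that those still above 100 MΩ will not become usable.

1. Immediately before recording, bring the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Add gramicidin A to 80 μg/mL from 4 mg/mL DMSO stock. Keep to these amounts, since the cutoff isn't established for weaker mixes.
2. Vortex for 40 seconds, sonicate for 20 seconds, and back-fill. Do not use a gramicidin-free tip fill, for which the timing may differ.
3. Start a timer when the gigaseal forms. **If series resistance exceeds 100 MΩ at 10 minutes, use a new pipette.** This leaves time for further attempts.
4. Record once resistance is stable below 100 MΩ. A patch that is below this at 10 minutes but still falling has passed, so let it settle.
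5. Judge integrity by the reversal potential, because a rapid fall in resistance does not itself mean rupture. Expect about −80 mV under urethane and −60 mV awake. Exclude cells with a sudden, lasting shift toward 0 mV, which shows that pipette chloride has entered.
6. Log all attempts. If most seals fail to perforate, remake the solution.
7. Check the limit on our rig. It comes from one setup under urethane, though the method also works awake, and slow patches may merely be abandoned or lost before maturing. With a mix that gives fast patches, follow about ten slow ones for up to an hour in spare approved time. Count losses and ruptures as failures. Only a large benefit will be visible. Extend the limit if waiting gives more usable cells per hour than restarting, and otherwise keep 10 minutes.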